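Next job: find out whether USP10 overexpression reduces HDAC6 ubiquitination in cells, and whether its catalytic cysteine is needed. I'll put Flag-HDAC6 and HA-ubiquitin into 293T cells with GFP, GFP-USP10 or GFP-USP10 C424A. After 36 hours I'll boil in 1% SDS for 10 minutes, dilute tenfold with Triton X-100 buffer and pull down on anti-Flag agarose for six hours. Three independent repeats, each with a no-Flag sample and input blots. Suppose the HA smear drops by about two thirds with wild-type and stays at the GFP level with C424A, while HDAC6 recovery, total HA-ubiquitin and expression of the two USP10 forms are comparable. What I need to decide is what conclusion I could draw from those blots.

My first question is whether the HA smear is really on HDAC6, because HDAC6 binds ubiquitin through its zinc finger and associates with other ubiquitinated proteins. In a native pull-down, those passengers could account for much of the signal. Here, ten minutes of boiling in 1% SDS disrupts those interactions before capture. Enough HDAC6 would have to refold and rebind after dilution to supply most of the smear, which seems unlikely. The no-Flag sample separately covers material sticking to the beads.

Could the ubiquitin be removed after lysis, given that one lysate contains a great deal of active USP10? Six hours would be ample in a native extract, but boiling in SDS should inactivate USP10 and the endogenous deubiquitinases at the outset. Provided the cells go promptly into hot SDS, I don't see that producing a two-thirds loss.

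I also consider whether there is simply less substrate or less label in the wild-type sample. That would need something like a threefold shortfall, and comparable HDAC6 recovery and total HA-ubiquitin argue against it, as well as against wholesale stripping of cellular conjugates. Similar expression of the two USP10 forms means that the mutant's lack of effect isn't explained by its abundance.

I would therefore conclude that overexpressed USP10 reduces ubiquitination of Flag-HDAC6 in 293T cells, by about two thirds as measured by HA signal per recovered HDAC6, and that the effect requires Cys424, consistent with a need for its deubiquitinase activity. The blots don't establish that USP10 cleaves the chains from HDAC6 directly, since it could act through a ligase or another deubiquitinase, nor that endogenous USP10 does the same. Those further claims would need purified proteins and a depletion experiment respectively, but both of your present questions would be answered yes.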